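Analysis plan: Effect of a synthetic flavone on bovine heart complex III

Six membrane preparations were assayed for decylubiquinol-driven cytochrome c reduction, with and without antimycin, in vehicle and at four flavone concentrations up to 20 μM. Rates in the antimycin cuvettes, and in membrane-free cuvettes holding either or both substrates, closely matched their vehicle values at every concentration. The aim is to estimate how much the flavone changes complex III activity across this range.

Activity will be calculated by ordinary subtraction, as the total initial rate minus the matching antimycin rate. That difference can falsely suggest inhibition when a redox-active compound raises the antimycin-insensitive rate while the total holds steady. Here, the insensitive rate and the enzyme-free controls did not respond to the flavone, so any loss comes from the total and subtraction is adequate.

We will compare each activity with the same preparation's vehicle and report mean changes by concentration, with 95% confidence intervals across preparations. A concentration-dependent decrease will be read as support for inhibition.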